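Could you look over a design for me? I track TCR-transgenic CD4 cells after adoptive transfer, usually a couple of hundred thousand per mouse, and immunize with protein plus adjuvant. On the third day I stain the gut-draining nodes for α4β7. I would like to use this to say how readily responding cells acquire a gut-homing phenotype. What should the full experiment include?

Early α4β7 frequency can rise with the number of cells transferred, although competition for priming suggests otherwise. For OT-II cells with intraperitoneal ovalbumin and poly(I:C), large transfers inflate it on day 3 but not day 5, without detectably changing CXCR5 frequency or relative egress. Other systems need their own check. Immunize recipients of 5,000, 50,000 and 200,000 cells identically, and examine mesenteric nodes on both days. Calculate high-dose minus low-dose percentages with confidence intervals. Then use the smallest workable transfer, and call the early phenotype dose-dependent if a gap appears.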